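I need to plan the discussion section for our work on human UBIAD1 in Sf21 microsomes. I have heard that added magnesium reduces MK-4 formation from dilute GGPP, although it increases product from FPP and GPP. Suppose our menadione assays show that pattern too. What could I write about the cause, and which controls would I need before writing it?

Most people would reach first for chain length, saying that GGPP's longer tail lets it bind with less help from metal. That is possible, but needing less help would not by itself make magnesium harmful. Magnesium might instead reduce available GGPP by aggregating it or activating other enzymes that consume it. Product measurements alone won't separate these ideas, so I need to work out what I can support.

First, I'll establish the pattern in our material, since labs get different results. Each donor gets 0, 0.1, 1, 10 and 30 mM added MgCl₂, with donor held at 100 nM and everything else fixed. These curves will carry the main claim.

Second, I'll follow any change with NaCl at matching ionic strengths, using 0, 0.3, 3, 30 and 90 mM. If that behaves similarly, I can't call the effect specific to magnesium.

Third, I'll describe the zero point as "no added magnesium". Microsomes can retain the metal, so activity there doesn't justify "metal-independent".

Fourth, I'll compare pH 7.0 with 8.5 and confine the claim to our preparation. Purified, desalted UBIAD1 from yeast, given 10 µM GGPP, is stimulated by both Mg²⁺ and Na⁺ and works best at pH 7.0 and 31 °C. Purification could explain the contrast, but host, donor concentration and assay conditions differ too. To attribute it to the preparation, I would run both side by side under matched conditions.

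Finally, I'll tabulate the donors in a common buffer and at their individual optima, giving magnesium throughout.

If the pattern holds, I'll write: "In these microsomes, added MgCl₂ suppresses MK-4 formation and shifts apparent specificity toward shorter donors. Reduced GGPP availability is one possible explanation." I don't need a mechanism to choose the buffer, so on that result I'll run our remaining MK-4 assays without the supplement.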